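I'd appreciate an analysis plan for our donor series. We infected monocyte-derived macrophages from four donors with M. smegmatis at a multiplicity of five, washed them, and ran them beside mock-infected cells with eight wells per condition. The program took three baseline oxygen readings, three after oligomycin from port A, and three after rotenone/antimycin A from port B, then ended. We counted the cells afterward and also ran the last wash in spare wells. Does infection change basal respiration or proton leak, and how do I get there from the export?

Standard background subtraction will answer your question with the data you already have.

Macrophages infected this heavily can give trouble when FCCP is injected ahead of rotenone/antimycin A. That sequence can drive the closing oxygen rate up, sometimes beyond baseline, and subtracting it then understates both of your parameters. The remedy is to measure background in matching wells that get no uncoupler. Your program went straight from oligomycin to the inhibitors, so every well already provides a suitable value.

First, plot the raw traces. Expect a settled baseline, a fall with oligomycin and a further fall with the inhibitors. Note any wells with a documented technical fault, such as a port that did not fire.

Second, compare the wash wells with your blanks. Similar readings indicate that carryover of free bacteria contributes little oxygen consumption.

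Third, express all rates per cell, so that cell loss after infection is not mistaken for weaker respiration.

Fourth, pick three numbers from each well: the third baseline reading (B), the lowest oligomycin reading (O), and the lowest rotenone/antimycin A reading (R). Then calculate:

Basal respiration = B − R

Proton leak = O − R

ATP-linked respiration = B − O

Keep each well's own R. Infection can increase non-mitochondrial consumption, so a value pooled across infected and mock wells could distort the comparison.

Fifth, confirm that leak lies between zero and basal respiration, and average the wells for each donor and condition.

Finally, compare infected and mock values as pairs, using the four donors as your replicates. Show each donor's change along with the mean difference and its confidence interval. This run does not measure maximal respiration or spare capacity, but your question requires neither.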